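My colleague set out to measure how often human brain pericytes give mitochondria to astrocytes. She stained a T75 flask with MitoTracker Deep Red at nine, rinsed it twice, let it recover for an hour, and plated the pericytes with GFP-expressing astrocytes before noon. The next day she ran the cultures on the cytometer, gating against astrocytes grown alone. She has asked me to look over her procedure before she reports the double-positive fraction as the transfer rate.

This fraction cannot yet be read as transfer, because the donors rested for an hour when they needed about a day. Rinsing clears extracellular dye, but stained pericytes go on releasing dye from within. It reaches every astrocyte and labels the mitochondria already there, potentially overwhelming a small number of real events. Astrocytes grown alone cannot reveal this. I recommend repeating the experiment as follows.

1. One day ahead, stain the attached pericytes for 20 minutes at 37°C with 100 nM dye in 10 mL complete medium.
2. Rinse well with PBS and give five 10 mL washes of growth medium.
3. Add 12 mL dye-free medium and incubate for 24 hours, or overnight at minimum. This is the change that matters most, and its length should stay fixed between runs.
4. Pour off the medium, rinse with PBS, trypsinize, neutralize and spin down.
5. Wash the pellet twice, using 10 mL medium each time.
6. Count the pericytes and combine them 1:1 with the astrocytes.

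Every run also needs stained donors held above astrocytes in a 0.4 µm insert for the entire assay. Take the percentage of positive astrocytes there and subtract the percentage obtained with unstained donors to get the background.

The evidence for 24 hours is limited to microscopy with one dye and a few cell types, and her cytometer may see fainter leakage. She should try rests of 1, 6, 16 and 24 hours and pick one that gives near-zero background, an unshifted recipient median and donors that are still bright. Fast division can dim them during the wait.

Finally, resting does not rule out dye crossing cell contacts. Confocal stacks should show discrete labeled mitochondria inside astrocytes, whereas an evenly stained network suggests leakage. She should look for organelle movement by time-lapse imaging and confirm the central result with a mitochondrially targeted fluorescent protein.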